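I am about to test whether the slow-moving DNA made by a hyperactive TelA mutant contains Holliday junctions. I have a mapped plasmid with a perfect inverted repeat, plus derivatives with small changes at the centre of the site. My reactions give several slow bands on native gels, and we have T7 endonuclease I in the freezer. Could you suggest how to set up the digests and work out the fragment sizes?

Plan around fragments one arm long. The standard picture of two opposing cuts predicts two-arm pieces, but your perfect-repeat junctions will probably behave mostly as if all four strands were cut. Looking only for the standard products could lead you to dismiss real junctions.

1. React negatively supercoiled plasmid, which favours recombination, and linearize it afterwards.
2. On your map, call the distances from the site centre to the two ends a and b. These are your likely dominant bands. They form in equal molar amounts, so the shorter will be fainter.
3. Note a + b, 2a and 2b as lesser products. Sites can align in either orientation, and the doubled sizes mean that matching arms were joined.
4. Isolate each slow band, since unreacted plasmid would cover a + b. The slowest probably contains multimers with several junctions and may give more two-arm pieces, although single arms should still lead.
5. Digest each separately, starting with 3 units for 10 minutes at 30 °C, and run a native gel. Expect single arms even under these mild conditions.
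6. Load purified junction without nuclease, because ordinary telomere resolution also makes a and b. Load nuclease-treated, unreacted linear plasmid to test for cutting of the site. If neither shows arms, conversion of the slow band to arms supports a junction.
7. Digest junctions from your derivatives beside the symmetric one, under identical conditions. Breaking symmetry at one position makes little difference. With three positions, the same plasmid can give clear two-arm products or mainly single arms, for unknown reasons.
8. If you need pairing orientation, try less enzyme and several time points, because single arms cannot reveal it.

The evidence is qualitative and comes from one lab's resolvase system. Symmetry is an unproven cause, and overdigestion has not been ruled out. Do not extend this prediction to other nucleases or to ordinary asymmetric junctions.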